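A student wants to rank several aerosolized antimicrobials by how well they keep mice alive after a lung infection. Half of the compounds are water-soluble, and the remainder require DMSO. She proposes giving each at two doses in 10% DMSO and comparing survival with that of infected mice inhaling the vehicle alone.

The soluble compounds are getting DMSO they do not need.

**Why doesn't its effect cancel?** DMSO may interact with dose, erasing most or all high-dose benefit. A drug-free sham cannot detect that.

**What should she change?** She should give soluble compounds in water, run a sham per vehicle, and retain their DMSO versions only as bridging arms, prioritizing the high dose.

**Since the evidence is sparse, how can she check?** At each dose, she should subtract survival benefit over sham in water from that in DMSO, with a confidence interval. A meaningful difference confines ranking to within vehicles.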